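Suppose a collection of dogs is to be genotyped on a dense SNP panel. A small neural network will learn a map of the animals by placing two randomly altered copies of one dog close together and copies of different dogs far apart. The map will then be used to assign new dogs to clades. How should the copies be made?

A dog inherits one allele from each parent, so each autosomal marker yields a count of 0, 1 or 2. We can corrupt that count by hiding it (masking) or by changing it (flipping).

The smallest change replaces one allele. A homozygote, 0 or 2, must then become 1. A heterozygote could have either allele replaced, so 1 becomes 0 or 2 with equal probability. This gives the flipping rule.

Inheritance cannot tell us which corruption teaches better. Masking looks preferable because every visible call stays true, yet used alone it produces roughly fourfold the held-out clade error of flipping. Hiding more markers does not repair this, and the cause is unknown.

For each copy, therefore, draw a flipping rate and a masking rate uniformly between nearly zero and 0.99. Flip, then mask, then one-hot encode the three counts and a missing state. Such rates far exceed real genotyping error, but training tolerates them.

The advantage is unconfirmed for other populations and networks, so compare each corruption and their combination on held-out animals across seeds. Keep flipping primary if its lead over masking exceeds the variation between seeds.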